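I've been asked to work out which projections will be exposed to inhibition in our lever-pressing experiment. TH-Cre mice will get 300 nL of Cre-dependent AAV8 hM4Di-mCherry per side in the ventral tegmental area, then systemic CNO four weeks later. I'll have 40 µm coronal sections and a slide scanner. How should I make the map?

I need the shape of whole cells, yet my only marker rides on a receptor. Such a marker reveals where its partner collects, and branches holding little of it can vanish. Here those branches would still depend on cell bodies that CNO inhibits, so my map would make the manipulation look too selective.

Indeed, hM4Di-mCherry can appear largely confined to ventral striatum when free mCherry shows wider innervation, despite antibody staining and similar midbrain expression. Trafficking is probably responsible.

I'll therefore map from mCherry-only mice, matching serotype, promoter, titer, coordinates, the 300 nL and the four weeks. I'll compare labeled cell bodies, look for nigral spread, and process both sets of striatal sections identically. Any additional territory goes on my list of possibly inhibited outputs, however faint its receptor staining.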